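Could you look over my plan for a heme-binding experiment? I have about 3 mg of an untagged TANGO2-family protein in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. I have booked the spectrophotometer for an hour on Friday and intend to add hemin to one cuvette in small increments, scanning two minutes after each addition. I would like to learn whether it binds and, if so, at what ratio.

Before titrating, follow matched reactions with and without 5 mM fresh dithiothreitol (DTT) for six hours in the dark. Ferric hemin may take upward of four hours to give a peak with such a protein, whereas DTT can produce an earlier, stronger signal. Your two-minute readings could therefore miss binding at every concentration. Support for this timing is limited, so let your own sample set the schedule.

1. Extend your booking to the whole day.
2. Combine 10 µM protein with 10 µM hemin, freshly dissolved in DMSO, under each condition at 20 °C.
3. Start protein-only and hemin-only tubes for both conditions simultaneously, since DTT can degrade heme in air.
4. Record 300–600 nm spectra immediately, after half an hour, and every hour. Subtract both buffer-corrected controls and find when the Soret band near 412 nm levels off.
5. Using that wait and the better condition, titrate 0–30 µM hemin in separate tubes.

A curve that saturates around 10 µM points to a 1:1 complex. Verify it with a nonbinding protein control and an independent assay.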